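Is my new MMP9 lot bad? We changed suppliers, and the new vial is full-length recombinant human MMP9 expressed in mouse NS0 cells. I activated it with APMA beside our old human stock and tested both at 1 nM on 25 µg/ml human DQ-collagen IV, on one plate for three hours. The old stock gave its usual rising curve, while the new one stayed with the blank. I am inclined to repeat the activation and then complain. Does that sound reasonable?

Your new enzyme is human MMP9, even though mouse cells produced it. A flat trace from active enzyme is a reported concern when mouse MMP9 itself is paired with human DQ-collagen IV, but expression in NS0 cells does not create that pairing. Human MMP9 should give a clear signal under your conditions, and the old stock shows that the substrate, buffer and reader work. You are right to suspect the preparation. Check the dilution, activate a fresh aliquot with APMA overnight at 37°C, and repeat the same assay. If it remains flat, request a replacement.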